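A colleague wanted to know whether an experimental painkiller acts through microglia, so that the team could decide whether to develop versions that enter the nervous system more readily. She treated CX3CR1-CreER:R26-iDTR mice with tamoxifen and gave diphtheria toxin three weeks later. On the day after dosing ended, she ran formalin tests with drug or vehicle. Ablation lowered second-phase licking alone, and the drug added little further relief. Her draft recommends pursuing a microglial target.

**Review.** The recommendation assumes that microglia were the only relevant cells missing. The three-week gap spares monocytes and skin macrophages, but the toxin still destroys macrophages in the dorsal root ganglia. They were probably depleted during her session, so a drug acting on them could equally have lost its effect. The intact first phase does not settle this, because macrophage depletion can give that profile too. The experiment should be repeated, and the change of test day matters most.

1. Give four intraperitoneal tamoxifen doses of 150 mg/kg, 48 hours apart. Wait at least three weeks, then give two toxin doses of 50 µg/kg, 48 hours apart. Call the second dose day 0.
2. Check recovery locally, since the evidence for the timing is narrow. Take tissue from about six mice per point before toxin and on days 2, 3 and 4.
3. Count Iba1-positive cells in dorsal horn and lumbar ganglia, and F4/80-positive cells in paw skin. Express each density as a fraction of control. Select the first day when ganglia and skin are close to one and the cord is still low. Expect day 3, because ganglion macrophages return sooner than microglia.
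4. On that day, confirm that rotarod performance and uninflamed mechanical and thermal thresholds match toxin-treated controls.
5. Give drug or vehicle to ablated and control mice, then inject formalin and score licking, all on the same day. Check that ablated mice given vehicle lick enough for further relief to be detectable.
6. Stain all three tissues from these very animals before interpreting the drug comparison.

Adding an intraperitoneal clodronate group would not by itself rescue the original data, since that treatment can leave ganglion macrophages in place.

If the drug still loses its effect with the ganglia repopulated, a microglial mechanism becomes more credible. The report should nevertheless state that the returned macrophages may not behave normally, and that loss of brain microglia prevents placing the action specifically in the spinal cord.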